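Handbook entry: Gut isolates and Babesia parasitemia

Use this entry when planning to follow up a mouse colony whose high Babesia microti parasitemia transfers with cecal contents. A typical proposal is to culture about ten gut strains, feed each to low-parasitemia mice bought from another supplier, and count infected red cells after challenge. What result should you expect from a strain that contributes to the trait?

1. Allow for a negative result. In mouse malaria, an active isolate can fail in untreated other-vendor mice, so check that risk for Babesia.
2. Seek an antibiotic that abolishes the trait and depletes your candidates, since one effect doesn't guarantee the other.
3. If one qualifies, treat affected-colony mice, stop, and give single strains before challenge. This approach reveals hits in malaria.
4. Include untreated and antibiotic-only colony mates to show the full trait and its continued suppression.
5. Retain strains that restore the trait here, even if they fail elsewhere.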